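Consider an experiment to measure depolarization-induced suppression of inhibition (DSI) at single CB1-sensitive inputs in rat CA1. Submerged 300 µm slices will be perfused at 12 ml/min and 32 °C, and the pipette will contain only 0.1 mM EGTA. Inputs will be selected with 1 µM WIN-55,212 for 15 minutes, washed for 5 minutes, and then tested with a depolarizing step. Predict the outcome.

Model answer. Excess calcium buffering can abolish DSI, but 0.1 mM EGTA is too little to do so.

The weak point is that a lipophilic selection agent is given for much longer than selection requires. Sustained exposure to such an agent tends to leave a lasting effect, probably from a reservoir in the tissue, and a later stimulus using the same pathway then has less to act on.

WIN will still be suppressing release through CB1 receptors, which DSI also needs. DSI should therefore look small or absent, falsely suggesting weak endocannabinoid signalling. An antagonist cannot rescue the design, since it blocks DSI too.

WIN need not be abandoned, because at this flow and temperature a submaximal pulse can reverse. Cut the application to 2 minutes at 1 µM, and select inputs by an averaged fall, typically near 40%, that exceeds baseline fluctuation. Wash with ordinary saline for about 5 minutes, and depolarize only after a stable return to baseline. Since recovered amplitude doesn't guarantee drug-free receptors, include control cells in which DSI is measured before WIN.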